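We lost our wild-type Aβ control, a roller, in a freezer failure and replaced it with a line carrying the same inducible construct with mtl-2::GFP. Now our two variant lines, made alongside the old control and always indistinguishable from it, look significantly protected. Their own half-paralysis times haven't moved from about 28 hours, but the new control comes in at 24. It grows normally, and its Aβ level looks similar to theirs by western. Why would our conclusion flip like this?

My best bet is that the marker changed your baseline. Your variants were made alongside a roller, so I assume they are rollers too. Although rollers already move abnormally, they tend to paralyze later than mtl-2::GFP lines carrying the same inducible construct, so they look protected beside a GFP control. The reason is unclear, but rolling may change how muscles are used or how paralysis is recognized. Since the variants still sit at 28 hours and always matched their proper control, you have no good evidence of protection.

The causes worth considering, in order, are these:

1. The markers differ. Compare the new control with and without rol-6, ideally using marker-only arrays and their non-rolling siblings. A shift toward 28 hours in rollers would largely settle it.
2. The new line expresses Aβ differently. Independent transgenes differ in copy number and insertion site, and one western can miss earlier induction. Blot a dilution series at about 12, 18 and 24 hours after upshift.
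3. The backgrounds differ. Outcross into the same smg-1(ts) stock four to six times, keeping that allele homozygous, and see whether the gap closes.

The quickest practical check is to obtain a wild-type Aβ roller. Ask anyone who received your old line, or order CL4176 from the CGC, bearing in mind that it is a separate integrant unless it was your original. Run it beside the GFP control and both variants, with synchronized larvae on coded plates interleaved in one incubator. Score every two hours from about 12 hours to catch the GFP line's onset, using the same criterion, in three independent runs. Include no-Aβ controls for both markers. If the roller comes in near 28 hours, the control swap explains the flip, although that alone won't separate marker from insertion.

If you can't recover a matched control, rebuild wild type and variants together with one marker and compare several independent lines of each. Until then, keep your original conclusion and don't pool data across the two controls. Don't subtract four hours as a correction either, since the gap can vary between lines. Freeze the replacements in two locations.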